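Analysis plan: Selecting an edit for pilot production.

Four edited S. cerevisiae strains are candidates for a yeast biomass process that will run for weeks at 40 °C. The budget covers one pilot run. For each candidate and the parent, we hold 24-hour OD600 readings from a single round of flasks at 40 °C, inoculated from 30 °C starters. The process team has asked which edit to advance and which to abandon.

No candidate will be dropped on the existing readings. They cover only the first day of heat, when an edit that helps over weeks may show no benefit, perhaps because the cells still carry material made in the starter culture.

The decision will rest on a new series at 40 °C, with five colony-derived lineages per strain, including the parent. At each 24-hour mark, we will log OD600 and reseed fresh medium at 0.1, using an inoculum equal to 0.1 × final volume / measured OD600. All strains will complete seven passages, whatever the first two show.

The settling time is poorly established and may differ among edits. We will therefore plot every passage and extend the series while densities drift, without using p values to decide when to stop.

Each lineage will contribute its mean over the final three passages, since successive readings are dependent. Candidates will be compared with the parent by two-sided Welch's t-tests, allowing for four comparisons. We will advance the edit with the largest advantage that persists across passages and lineages.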